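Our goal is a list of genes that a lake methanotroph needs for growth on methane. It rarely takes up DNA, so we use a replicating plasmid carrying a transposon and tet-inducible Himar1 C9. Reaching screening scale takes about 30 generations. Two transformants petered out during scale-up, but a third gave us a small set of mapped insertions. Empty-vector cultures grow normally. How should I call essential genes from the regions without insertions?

Rebuild the library before making those calls, because in a sparse pool most genes lack insertions by chance. The lost cultures suggest that your host cannot carry this donor long enough. Leaky transposition is a plausible cause, though unproven. With a fraction p lost each generation, relative yield is (1 − p)^g, so a hypothetical 10% loss leaves about 4% after 30 generations.

The main change is to restore glutamine 131, leaving only E137K. Keep the tet promoter and add a theophylline riboswitch to lower background translation. This enzyme has roughly two-fifths of C9's activity in E. coli, a cost you can meet by inducing more cells. The design persists and transposes in Chlamydia, but needs checking in your methanotroph.

Carry new transformants under selection beside empty vector for at least 30 generations. Fall back to Q131R alone or wild type if they still fade. Test the inducers singly and together, then expand, induce and count unique chromosomal junctions against uninduced samples. Pool independent inductions until deep sequencing shows a plateau. Only then interpret the gaps.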